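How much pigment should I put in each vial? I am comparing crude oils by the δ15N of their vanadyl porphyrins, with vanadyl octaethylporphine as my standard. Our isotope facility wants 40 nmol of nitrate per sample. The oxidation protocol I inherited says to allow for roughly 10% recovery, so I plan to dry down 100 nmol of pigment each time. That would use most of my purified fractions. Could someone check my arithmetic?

Scaling up to cover the loss is the usual instinct, but that 10% depends on the recipe. Check its hydroxide concentration. Strongly alkaline persulfate turns almost all the nitrogen in your dried standard into nitrate, even without ultraviolet treatment, so 100 nmol would give ten times what you need. Too little base is the likely reason for poor recovery, though the mechanism is unproven.

Make up 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH to 100 mL, giving 0.05 M and 0.5 M. Since each molecule carries four nitrogens, dry just 10 nmol in a combusted vial. Add 1 mL of reagent, cap tightly, and try autoclaving for 55 minutes at 120°C. Measure nitrate, subtract a full procedural blank, and divide by 40 nmol to get your yield.

Be more cautious with the oil fractions, because support for skipping irradiation is limited to pure standards. Give them six hours of ultraviolet light in dichloromethane before drying, and stop only when unexposed splits show the same yield and δ15N.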